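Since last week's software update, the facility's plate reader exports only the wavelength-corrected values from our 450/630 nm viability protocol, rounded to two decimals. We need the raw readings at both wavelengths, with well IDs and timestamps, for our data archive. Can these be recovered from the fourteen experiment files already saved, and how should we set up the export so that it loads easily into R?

Very probably, yes. Native experiment files normally retain each wavelength's readings at full precision, with subtraction and rounding applied afterwards, so the update has most likely just reset the export template. If your fourteen files are only spreadsheet or text exports, you will need the originals from the instrument computer or its database, because two readings cannot be reconstructed from their difference.

Copy all fourteen, then open one copy in the reader software and look for separate 450 and 630 nm results in the data view. Select both raw datasets in the export settings, add well IDs and the measurement time, and choose full precision or at least four decimals. You may also need to change the display format, which sometimes controls rounding. Check that 450 minus 630 reproduces the corrected value in a few wells, allowing for any blank subtraction, then export the rest. Saved experiments often carry their own settings, so each may need the new template applied.

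If only corrected values appear, ask the facility to send one file to the vendor, and check for automatic exports or backups. Some reference-wavelength modes store only the difference. In that case, export it at full precision, note the limitation in your archive, and change the protocol to two separate reads before your next plate.

For R, aim for a CSV with one header row and one row per well per wavelength, using the columns experiment_id, plate_id, well, wavelength_nm, absorbance and read_time. Use decimal points and ISO 8601 timestamps with a time zone, checking that they record the read rather than the export. One timestamp per plate is normal for endpoint assays. You can then load everything with readr::read_csv(files, id = "source_file"), where files is your vector of paths. If the software gives one column per wavelength, tidyr::pivot_longer() will reshape it.

Save the template under your group's name and archive a copy with the native files and CSVs, ready for the next update.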